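Two vials, both labelled antimycin A, can raise the same stress marker in heart-derived cells, yet only one stops the cells dividing. The difference between such lots is unexplained, and repeating the experiment from one vial just reproduces its quirk.

Two stocks of one virus strain can also grow differently in airway cultures at the same infectious dose, probably because one contains defective particles that the dose measurement misses. Each time, something belonging to a preparation looks like biology.

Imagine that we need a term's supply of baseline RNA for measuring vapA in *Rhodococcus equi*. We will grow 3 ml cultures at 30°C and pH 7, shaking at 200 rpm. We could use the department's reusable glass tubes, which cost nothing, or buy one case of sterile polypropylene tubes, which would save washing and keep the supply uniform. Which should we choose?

Buying one case ties everything to a single manufacturing run, and a batch with a hidden activity can be consistently wrong. That case is our vial, or our virus stock. The analogy can't tell us the direction, but it is known here: some plastic tubes push vapA mRNA about 70-fold above glass at 30°C. A temperature contrast of over two hundredfold would then look like threefold. The mechanism is unknown, and even lots of one product differ.

Choose glass, and write it into the method for starters too. Grow three independent cultures from OD600 0.1, loosely capped, with glass controls at 37°C. If washing becomes impractical, test several tubes from each plastic lot against glass at 30°C, and accept only lots that match.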